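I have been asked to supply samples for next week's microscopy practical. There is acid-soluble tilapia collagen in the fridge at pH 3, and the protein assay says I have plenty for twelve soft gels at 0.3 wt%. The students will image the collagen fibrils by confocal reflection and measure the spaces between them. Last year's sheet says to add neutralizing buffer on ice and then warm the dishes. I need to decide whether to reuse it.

Is there any reason to drop the buffer? I would drop it for clear gels with stiffness tuned by chemical crosslinking, using 22–100 mM EDC and a tenth as much NHS. Neutralization would bring unwanted cloudy fibrils there. But these students are imaging fibrils, so I need them to form, and the old sheet is right. I will bring the chilled collagen to neutral pH and physiological salt, pour it, and warm it as written. Then I will check one dish under the microscope before class.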